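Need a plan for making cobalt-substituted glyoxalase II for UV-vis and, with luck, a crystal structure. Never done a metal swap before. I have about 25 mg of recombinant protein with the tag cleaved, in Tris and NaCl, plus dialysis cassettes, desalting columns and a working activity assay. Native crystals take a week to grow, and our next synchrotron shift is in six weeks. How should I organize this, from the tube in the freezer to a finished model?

I would strip the metal and add cobalt back, piloting on 2 mg and reserving 5 mg as a native control. In week one, measure activity and send a sample for ICP-MS, because glyoxalase II often carries a mixture of zinc, iron and manganese. Set up native crystals for seeds, and prepare Chelex-treated 20 mM HEPES, 150 mM NaCl, pH 7.2, in plasticware. Avoid DTT, which binds cobalt and turns brown.

Dialyse at 1 to 2 mg/mL and 4 °C against 5 mM EDTA plus 1 mM 1,10-phenanthroline for two days, with several changes. Dialyse out the chelators and then desalt, since EDTA lingers. Aim for under 5% activity that returns with cobalt, and confirm metal loss by ICP-MS before scaling up to about 12 mg.

This enzyme can resist stripping or fail to recover, so start a backup expression in week one, using minimal medium with 50 to 100 µM CoCl2 added at induction. That is the better route if the apoprotein precipitates, though the metal content may be mixed.

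In week two, titrate 200 to 300 µM apoprotein with CoCl2 in quarter-equivalent steps up to about three equivalents, waiting five minutes each time. Scan from 300 to 800 nm and subtract the apo spectrum. Expect weak bands at 500 to 650 nm, with extinction coefficients per cobalt below about 50 for six-coordinate sites and 50 to 300 M⁻¹ cm⁻¹ for five-coordinate ones. Spin out any haze, which easily swamps them.

Set trays by week three around your native condition with 0.5 to 1 mM CoCl2, seeding if necessary. That leaves time for a second round before freezing in week five, with cobalt in the cryoprotectant. Soaking native crystals is a fallback, but exchange is often incomplete.

Ask the beamline now about long wavelengths. Collect a high-resolution set, plus low-dose sets at 1.59 and 1.63 Å, across the cobalt edge. Refine from the native model and assign cobalt where the anomalous peaks drop at 1.63 Å. A peak that stays strong suggests leftover iron or manganese, which would refine almost as well as cobalt, so take an X-ray fluorescence spectrum during the shift to help name it. Finish with occupancy refinement and CheckMyMetal.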